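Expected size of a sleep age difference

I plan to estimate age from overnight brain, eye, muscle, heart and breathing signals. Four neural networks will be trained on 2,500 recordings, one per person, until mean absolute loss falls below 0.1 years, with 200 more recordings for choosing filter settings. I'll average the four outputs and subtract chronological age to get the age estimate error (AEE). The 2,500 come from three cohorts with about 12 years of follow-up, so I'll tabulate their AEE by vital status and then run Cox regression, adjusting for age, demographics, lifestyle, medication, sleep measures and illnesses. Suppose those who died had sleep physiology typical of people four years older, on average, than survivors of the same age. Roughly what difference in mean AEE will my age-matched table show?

Imagine that training converges, the 200 tuning recordings look reasonable, and yet your table shows nothing. The step those checks would miss is that you calculate AEE in the same 2,500 people whose ages the networks were trained to reproduce.

Sleep signals realistically predict age only to within several years, so a training error below 0.1 years means the networks have memorised individuals. A 60-year-old with the physiology of a 64-year-old gets an output of almost exactly 60, erasing the discrepancy you want. Averaging four networks cannot restore it, because all four learned the same labels. Your stopping rule makes this essentially certain. Even if a fifth of participants died and all the permitted error fell on them in one direction, the gap would be only about 0.5 years.

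Expect a difference near zero, probably a few hundredths of a year, instead of four years. The Cox regression would be analysing leftover fitting noise, and adjustment cannot recover the signal. Use cross-fitting, so that each person's AEE comes from networks that never saw their recording, and stop training on validation error. The age-matched difference should then be positive, though probably below four years because predictions shrink towards the mean age.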